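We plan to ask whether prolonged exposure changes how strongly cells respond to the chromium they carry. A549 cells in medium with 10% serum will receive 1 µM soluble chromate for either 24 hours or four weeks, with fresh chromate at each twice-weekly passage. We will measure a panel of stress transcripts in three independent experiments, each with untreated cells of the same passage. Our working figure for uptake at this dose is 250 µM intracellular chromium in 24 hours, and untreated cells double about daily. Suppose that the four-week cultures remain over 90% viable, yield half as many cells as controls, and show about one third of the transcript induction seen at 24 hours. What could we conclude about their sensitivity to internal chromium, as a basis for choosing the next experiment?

My first reading is that the cells have become less sensitive, but that requires them to carry at least comparable chromium at both times. The 250 µM is a working figure for 24 hours and says little about week four. Cells carrying a third as much, with an unchanged proportional response, would give exactly this result.

Could the burden really fall? Chromate is reduced and trapped as Cr(III), which favours accumulation, but division dilutes it. Half the yield means just one lost doubling, out of about 28 if cumulative, or 7/2 = 3.5 if per passage. Either way, dilution continues, so the burden mostly reflects recent uptake. Reduced transport, or selection of cells that import less, could therefore lower it. Viability above 90% argues against a dying culture, but cannot exclude earlier selection.

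Timing could also mislead me. Cells harvested three or four days after feeding may have experienced declining chromate, whereas the 24-hour cells had a fresh dose. Even equal totals might conceal a difference, since old, bound chromium need not provoke the same stress as chromium undergoing reduction.

Passage-matched controls take care of culture age, and three experiments address chance, but neither supplies the missing internal dose. Conversely, if slower growth has raised the burden, the transcripts could understate a real loss of responsiveness.

I would conclude only that induction is weaker at the same nominal external dose, leaving sensitivity to internal chromium undetermined. I am confident of that limit. I tentatively expect lower uptake to explain part of the decline.

Next I would give four-week and passage-matched untreated cells a fresh 24-hour challenge at several chromate concentrations, including zero, at matched density. I would measure transcripts alongside chromium by ICP-MS in washed sister wells, normalized to cell number and volume, using a prechallenge sample to distinguish carried chromium from the net gain. If both groups fall on one curve of response against internal chromium, altered burden explains the result and transport is the next target. A lower response at comparable total and newly acquired chromium would support reduced sensitivity.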